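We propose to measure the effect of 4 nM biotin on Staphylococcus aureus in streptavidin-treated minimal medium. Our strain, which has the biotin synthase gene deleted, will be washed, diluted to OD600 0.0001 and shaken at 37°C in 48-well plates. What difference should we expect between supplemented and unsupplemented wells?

Carryover from the starter is a natural objection, but the washing and heavy dilution address it. I paused instead over testing a supplement only at the growth optimum. Outside help can seem useless when an internal supply meets the modest demands of easy conditions. Thus wild-type cells can gain from biotin at 30°C but not at 37°C, although reports conflict and anyone using a wild type should verify that.

Such masking requires cells that make their own biotin, and this deletion removes the final step of synthesis. The strain needs the vitamin even at its best temperature. Expect growth with 4 nM biotin and little or none without it. I recommend proceeding at 37°C as written.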